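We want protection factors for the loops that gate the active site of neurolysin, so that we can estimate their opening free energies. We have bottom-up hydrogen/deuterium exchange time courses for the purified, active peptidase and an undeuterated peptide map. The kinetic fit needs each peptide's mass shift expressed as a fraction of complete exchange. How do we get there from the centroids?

Prepare two fully deuterated controls, saturating one with active-site inhibitor before denaturation. Observed shift equals exchanged fraction times the maximum shift surviving back-exchange, so f = (m − m0)/(mFD − m0), using labeled, undeuterated and fully deuterated centroids. Each fit therefore needs its peptide to survive control preparation. Yet even a short-substrate peptidase may cut itself in 6 M guanidine, removing peptides bearing its target residues. Their mFD must come from the inhibited tube. Covalent inhibition can hide the catalytic peptide, hence the uninhibited tube. Evidence covers one enzyme, so check whether inhibitor rescues any losses.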